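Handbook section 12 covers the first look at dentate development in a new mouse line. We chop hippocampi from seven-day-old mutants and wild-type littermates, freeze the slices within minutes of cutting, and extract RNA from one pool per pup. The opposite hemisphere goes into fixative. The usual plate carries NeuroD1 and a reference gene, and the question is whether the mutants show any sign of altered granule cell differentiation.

NeuroD1 is a reasonable first-pass target here. Its bulk mRNA misleads when slices are maintained in culture, where it can remain near baseline while granule cell production collapses. These slices were frozen at cutting, so their RNA reflects the animal, and the standard comparison applies.

1. Reverse-transcribe equal amounts of RNA from both genotypes in one batch, so that handling differences do not resemble a phenotype.
2. Include no-template and no-reverse-transcriptase wells, because contamination and genomic DNA can add signal.
3. Confirm that the reference gene is steady across genotypes, since every value depends on it.
4. Subtract reference Ct from NeuroD1 Ct to obtain each pup's ΔCt, which corrects for input. Report relative expression as 2^−(ΔCt − mean wild-type ΔCt).
5. Compare ΔCt values with pups as the replicates, accounting for litter, because repeated wells only measure technical variation.
6. Follow up a difference by staining the fixed hemisphere for NeuroD1. It marks differentiating progenitors in vivo, and counts help distinguish fewer cells from less expression per cell.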